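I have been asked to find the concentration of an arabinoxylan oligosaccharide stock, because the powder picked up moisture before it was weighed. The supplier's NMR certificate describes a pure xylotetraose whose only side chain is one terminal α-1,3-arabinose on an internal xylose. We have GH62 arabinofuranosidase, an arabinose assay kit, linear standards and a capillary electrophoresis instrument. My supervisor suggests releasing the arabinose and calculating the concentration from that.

A hasty figure from a GH62 digest would come out too low if some arabinose stayed attached. That can happen when the next xylose along carries arabinose or glucuronic acid. Even a long incubation with plenty of enzyme may then fail, and I would need a separate GH51 digest to reveal what had been missed. Another sugar capping the arabinose would also protect it.

The certificate, though, lists just one side chain. Both neighbouring xyloses must be bare, and a terminal arabinose has no cap. GH62 alone should do the job, so I will follow the suggestion.

1. I will set up the digest in the recommended buffer, alongside stock without enzyme and enzyme without stock. My starting conditions will be 2 μM GH62 for 24 hours at 21 °C.
2. I will label a portion of the digest and of the untreated stock with APTS and run both beside the linear standards. The starting peak should disappear and the product should migrate with xylotetraose. I need the untreated trace because a branched molecule does not run according to its sugar count.
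3. I will assay free arabinose in the unlabelled portions and correct for any found in the two controls.
4. Each molecule yields one arabinose, so the molar concentration of the stock equals the corrected molar concentration of arabinose multiplied by the total dilution factor.

Findings on what GH62 enzymes tolerate are mixed between laboratories, so anyone repeating this should check conversion with their own enzyme, as I do in step 2. If starting material remains, I will look at enzyme activity and buffer, since this molecule has no neighbouring decoration to blame. Once conversion is complete, I can report the concentration as calculated.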